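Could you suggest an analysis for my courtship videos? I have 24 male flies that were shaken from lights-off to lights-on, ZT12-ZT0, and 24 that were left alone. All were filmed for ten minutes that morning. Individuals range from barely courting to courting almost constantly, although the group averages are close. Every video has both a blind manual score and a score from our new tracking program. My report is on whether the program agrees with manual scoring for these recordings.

You can use a standard agreement analysis on the videos you have.

The schedule would matter if you were inferring what sleep loss does to courtship. One night of shaking leaves males courting almost normally, so that question needs a later or 16-hour window, plus a shorter one matched for total shaking and end time. Your report compares two measurements of the same video. Whatever the night did to a male is shared by both measurements, and your flies already span a useful range.

1. Express both scores as the fraction of the ten minutes spent courting, using identical behavioral definitions.
2. Subtract the manual score from the automated score for each male.
3. Plot each difference against the mean of the two scores to reveal errors that vary with courtship level.
4. Report the mean difference as bias. If differences are roughly normal with even spread, give limits of agreement as bias ± 1.96 standard deviations.
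5. Inspect each group separately and rewatch the worst disagreements.

Accept the program for these conditions if those limits fall within the error you can tolerate.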